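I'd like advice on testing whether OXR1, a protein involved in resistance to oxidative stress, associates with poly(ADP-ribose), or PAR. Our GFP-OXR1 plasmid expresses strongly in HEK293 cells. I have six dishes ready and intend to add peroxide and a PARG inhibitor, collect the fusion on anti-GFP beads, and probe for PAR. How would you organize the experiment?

Spend your first dishes finding out whether GFP-OXR1 cells still make PAR. Compare them with GFP cells after an hour of 5 µM PARG inhibitor, with and without 1 mM peroxide, by blotting total lysate. Overexpressed CHD6 strongly depresses PAR despite this inhibitor, leaving little to co-precipitate. That does not establish the same for OXR1, but its function makes a false negative plausible.

If the response holds, proceed as planned. If it collapses, use PAR as the bait.

Prepare extracts from unstressed GFP-OXR1, GFP and GFP-CHD4 cells, including protease, PARP and PARG inhibitors. Load streptavidin-agarose with 50 µL of 10 µM biotin-PAR, or free biotin, for 30 minutes at 4°C. Block for 15 minutes with 80 µM biotin and rinse twice. Mix 5 µL of packed beads with 2 mg of extract for two hours in the cold, wash up to five times, and elute in hot SDS buffer. Probe inputs and eluates for GFP.

Association means OXR1 appears only on PAR beads, possibly through a partner. GFP should stay unbound, and if CHD4 fails, an empty OXR1 lane tells you nothing.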